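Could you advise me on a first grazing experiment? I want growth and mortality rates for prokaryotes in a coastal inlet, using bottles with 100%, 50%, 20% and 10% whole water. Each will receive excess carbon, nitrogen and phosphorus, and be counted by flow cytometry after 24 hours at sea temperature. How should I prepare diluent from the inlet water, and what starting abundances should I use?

Most people would first worry about unequal food supply across the series, but your additions to every bottle address that.

I would look harder at the need to remove a varied population from a liquid. Separations act on physical traits, so members with unusual traits can end up where nobody counts them. Chemists meet this when extracting bacterial surfactants: much of the product can fail to reach the solvent, probably trapped in a layer between the liquids, and they need to measure recovery to find out.

You will need a filter, and your strays will be the smallest cells. They enter the bottles with the diluent, most heavily at the greatest dilution. Ignoring them would inflate both growth and grazing.

Use 0.22 µm filtrate, but expect it to contain about a tenth of the original prokaryotes. The range is 9-15% for polyethersulfone, and other materials differ. At 12%, your three diluted treatments start at 56%, 30% and 21% of whole-water abundance.

Count filtrate and whole water from each batch, with a threshold that captures dim cells, and don't subtract the filtrate as a blank. Because those cells are a different mix of taxa and can grow, incubate some filtrate alone. Finally, count each mixture at time zero and calculate growth from that, keeping the whole-water fraction as your measure of relative grazer abundance.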